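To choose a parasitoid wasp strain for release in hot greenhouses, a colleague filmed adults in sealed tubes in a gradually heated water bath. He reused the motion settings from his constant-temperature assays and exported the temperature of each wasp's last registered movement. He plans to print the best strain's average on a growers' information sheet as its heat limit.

These values arise whenever image changes last exceed a noise threshold, whether a wasp or a bubble caused them. A threshold that ends constant-temperature assays early by missing twitches can end ramps late, probably through artifacts after coma. His limit may therefore be too high, although evidence across rigs is lacking. Before printing it, he should reset the threshold using dead wasps filmed throughout a ramp, then compare automated and manual endpoints for each strain. The timing difference multiplied by the ramp rate gives his error in degrees.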